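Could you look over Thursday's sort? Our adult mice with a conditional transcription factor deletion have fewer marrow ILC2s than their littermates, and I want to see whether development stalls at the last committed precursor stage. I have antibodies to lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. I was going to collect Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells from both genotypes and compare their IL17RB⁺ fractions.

Drop the α4β7 gate, or you could miss the very buildup you are looking for. Cells lose α4β7 as they acquire IL17RB. From live Lin⁻ CD127⁺ CD135⁻ singlets, take ST2⁻ IL18Rα⁺ cells and then sort the PD-1⁻ IL17RB⁺ subset. IL18Rα outlasts commitment, declining only after ST2 arrives, and ST2 removes ILC2s that a CD25⁻ gate lets through. These stages are not yet widely validated, so record α4β7 in both genotypes and confirm that it is high on PD-1⁺ IL17RB⁻ progenitors and low on your sorted cells.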